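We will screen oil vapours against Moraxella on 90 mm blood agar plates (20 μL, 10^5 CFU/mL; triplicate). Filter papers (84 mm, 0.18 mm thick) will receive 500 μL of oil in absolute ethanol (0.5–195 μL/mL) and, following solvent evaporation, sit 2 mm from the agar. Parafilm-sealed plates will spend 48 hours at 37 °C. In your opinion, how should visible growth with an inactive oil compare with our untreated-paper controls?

If this screen wrongly called an inactive oil inhibitory while my controls grew well, I would first suspect ethanol, because untreated paper never meets it. Could enough survive drying? The full 500 μL spread through roughly 20 mL of agar would give about 2.5%, which could hinder growth. But it is applied to a thin sheet of about 55 cm², from which absolute ethanol evaporates readily, and evaporation comes before sealing. Even a residue of 10 μL would give only around 0.05%. I would need visibly damp paper to worry.

Next I wonder whether oily paper in a sealed plate could starve this aerobe of oxygen. The heaviest dose is about 98 μL of oil in a sheet occupying roughly 1 mL, so most pores stay open. The paper does not touch the agar, Parafilm passes some oxygen, and the controls are sealed in the same way. That seems too small a difference to suppress growth.

I therefore expect an inactive oil to give essentially the same visible growth as the untreated-paper controls at every concentration. Each inoculum contains about 2,000 CFU, so it should produce dense or confluent growth where applied by 48 hours.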